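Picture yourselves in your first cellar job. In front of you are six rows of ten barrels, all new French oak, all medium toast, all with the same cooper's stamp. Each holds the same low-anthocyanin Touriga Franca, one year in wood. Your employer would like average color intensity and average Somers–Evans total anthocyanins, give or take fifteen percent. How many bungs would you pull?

Most of you will say four, and for color you're right. But in that wine, the anthocyanin reading swings about ten times as much from barrel to barrel. Its standard deviation is thirty to fifty percent of its mean. We call that ratio the CV.

Now write this down: n = (t × CV/15)². Use Student's t for 95% confidence, at n − 1 degrees of freedom. Put in forty, and out come thirty barrels. That's half your cellar!

So before you start climbing racks, audition another assay. The pH-differential method can give three to ten percent in other barrel-aged reds. Whether it will in yours is something you must find out. Take two draws from each of six barrels. Run both assays, Somers–Evans in triplicate, with the paired draws on different days.

Is Somers–Evans near ten percent or below after all? Keep it. Is it higher, with draws differing as much as barrels? Fix your handling and daily consistency, and start again. If draws agree and only Somers–Evans jumps around, try the other assay first. And if both jump around, work out n and pull that many bungs.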